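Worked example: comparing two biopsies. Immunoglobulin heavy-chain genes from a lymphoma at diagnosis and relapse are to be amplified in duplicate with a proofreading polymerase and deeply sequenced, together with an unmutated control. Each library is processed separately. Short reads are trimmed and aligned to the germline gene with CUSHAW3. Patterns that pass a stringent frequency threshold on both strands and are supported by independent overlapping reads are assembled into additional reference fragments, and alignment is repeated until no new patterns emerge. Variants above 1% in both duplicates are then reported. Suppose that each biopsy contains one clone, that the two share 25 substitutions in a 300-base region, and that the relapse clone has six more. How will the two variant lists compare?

The first thing to size up is how far your reads lie from the germline. The diagnostic clone differs at 25 of 300 bases, about 8%, and the relapse clone at 31, about 10%. A 100-base read would carry roughly eight or ten mismatches, with more in hotspots. A single strict alignment could discard the most mutated reads, making shared substitutions seem to vanish at relapse.

Your iteration addresses that. CUSHAW3 can seed on short matching stretches, and with mutations averaging 10–12 bases apart, many longer gaps will remain. Reads that align in easier stretches supply new reference fragments, which recruit overlapping reads further into the difficult ones. For this to stall, a cluster would have to be dense and long enough to defeat nearly every read entering from either side. That is unlikely at this divergence, and six extra substitutions add only about two mismatches per 100 bases. With one clone per biopsy, true patterns should dominate the recovered reads and readily pass the threshold. Separate processing also prevents one biopsy's patterns from being imposed on the other.

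The opposite risk is that errors get promoted into the reference and reported. Proofreading PCR typically leaves errors of roughly 0.01% or less per position, and filtered sequencing errors are roughly 0.1%, both well below 1%. An occasional early PCR error is unlikely to recur in both duplicates, while the strand requirement and unmutated control help expose systematic artefacts.

You should therefore get nested lists: 25 substitutions at diagnosis, and the same 25 plus six more at relapse, for 31 in total. None should be unique to diagnosis, and all should lie far above the 1% cutoff, approaching 100% of the tumour-derived reads.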